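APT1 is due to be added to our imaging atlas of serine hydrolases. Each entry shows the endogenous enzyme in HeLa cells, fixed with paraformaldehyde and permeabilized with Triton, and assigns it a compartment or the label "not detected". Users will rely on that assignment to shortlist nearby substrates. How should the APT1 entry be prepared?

The routine Triton stain can miss APT1 and produce a false "not detected". SDS and heat reveal mainly mitochondrial staining.

1. Fix control and APT1-depleted cells for an in-house comparison, because reports from different labs are mixed.
2. Stain each after either Triton or retrieval (5% SDS, pH 9.0, for 30 minutes, then 95°C for 5 minutes), adding anti-TOM20 to identify mitochondria.
3. Accept only signal that depletion abolishes, since background has patterns too.
4. If retrieval alone yields it, build the entry from those images and record the preparation.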